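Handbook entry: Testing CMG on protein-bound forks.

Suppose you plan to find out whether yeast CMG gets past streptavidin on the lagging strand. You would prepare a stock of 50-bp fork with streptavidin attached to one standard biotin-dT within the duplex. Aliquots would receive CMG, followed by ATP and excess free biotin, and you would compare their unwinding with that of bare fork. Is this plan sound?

It needs a different order of addition and a better attachment.

1. Put a PEG4 spacer between biotin and base, and label that strand. Under biotin challenge, streptavidin leaves standard biotin-dT in duplex DNA unaided, mimicking bypass.
2. Challenge helicase-free duplex with biotin at the assay's temperature and duration. Single strands hold streptavidin and would falsely reassure you.
3. Incubate 5 nM bare fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. On standard biotin-dT, a pre-bound roadblock can halve unwinding by disturbing loading, which looks like stalling.
4. Add streptavidin, using a pilot gel shift to choose a saturating dose and time, because bare forks would hide a block.
5. Add an equal volume of 5 mM ATP mix with excess biotin for 10 minutes at 30°C. Biotin prevents late binding.
6. Check that the bound fraction matches a reaction without free biotin, showing that streptavidin bound before unwinding.
7. Include roadblock-free and roadblock-first lanes, since the spacer may change the order effect. Use a pre-bound stock only after showing that retained streptavidin leaves unwinding unchanged.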